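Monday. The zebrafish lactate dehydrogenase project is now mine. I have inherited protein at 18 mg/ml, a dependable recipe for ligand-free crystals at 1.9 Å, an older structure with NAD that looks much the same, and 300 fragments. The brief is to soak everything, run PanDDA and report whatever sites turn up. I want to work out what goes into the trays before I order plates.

The ready-made recipe is tempting, but PanDDA needs unbound crystals to agree locally. If the loops around the empty NAD site wander, each crystal will differ from the average there, and I will be sorting through piles of events with no ligand in them. Resolution and overall resemblance cannot reassure me about that.

So today I will compare the two structures at those loops, looking for gaps, poor density and raised B-factors. Unless they are clearly ordered without NAD, I will co-crystallize with it. Nobody has asked for that pocket specifically, and its binders would probably hit other dehydrogenases too.

I will try 5 mM NAD, leaving out substrate and inhibitors. For occupancy above 95%, free NAD after dilution in the drop must exceed 19 times Kd, so I may need more. If a mock soak weakens its density, NAD goes into the soaks too.

This approach has little systematic testing behind it. I will run about 40 solvent-only crystals and a handful of fragments first. If events keep recurring on the loops, I will complete the model, then reconsider the protein state if they persist.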